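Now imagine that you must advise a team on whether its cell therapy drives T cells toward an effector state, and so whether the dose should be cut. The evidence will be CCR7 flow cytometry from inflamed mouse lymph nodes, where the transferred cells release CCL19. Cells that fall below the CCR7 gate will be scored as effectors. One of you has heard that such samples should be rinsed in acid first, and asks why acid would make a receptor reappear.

The reason is that low pH releases bound ligand. In these nodes, CCL19 sits on CCR7 and blocks the antibody, so T cells stain dimly and slip into your effector gate while still carrying the receptor. A short acid wash largely erases the difference from controls. CCL19 also pulls CCR7 inside the cell, so recycling during handling could account for some of the recovery.

Results differ between labs, and you should check before advising anyone. Take two portions of each sample. One goes into 0.2 M acetic acid with NaCl. Settle the salt from an established stripping protocol, as this method lists 0.5 mM and the standard is 0.5 M. For timing, which still needs tuning, start at 15–60 seconds on ice. The other gets an otherwise identical neutral wash. Bring both into neutral buffer, block Fc receptors, stain for CD4, CD8 and CCR7, and show the team both sets of percentages.

You should expect only acid to shrink the apparent excess of effectors. If so, report masking, and advise against cutting the dose on that evidence.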